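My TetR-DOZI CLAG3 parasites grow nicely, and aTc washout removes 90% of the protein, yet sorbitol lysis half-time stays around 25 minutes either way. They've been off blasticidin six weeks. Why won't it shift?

I suspect the channel is already impaired in both arms. A 25 minute half-time is slow, since wild-type trophozoites usually lyse in under about 10 minutes at 37°C. The tag may hinder CLAG3, or aTc may not fully restore translation. Good growth doesn't reassure, because even knockouts grow normally in rich medium.

Run the parent beside your line, each with and without aTc, using matched trophozoites in about 280 mM buffered sorbitol at 37°C. Compare each arm's permeability (1/half-time) with the parent's. If the parent is also slow, fix temperature and staging first. If it is fast, your flat result cannot show that CLAG3 is dispensable.

Blot both with an antibody against native CLAG3, since a 90% drop says nothing about the starting level. The cause is uncertain, so test independent clones, a tag-only line and an aTc titration, though more aTc can be toxic without rescuing.

Blasticidin selects for clag silencing, but six weeks off is usually enough. Check clag3.1, clag3.2 and clag2 transcripts in schizonts of both lines. If they are silenced, reclone without blasticidin and screen for fast lysis, or rebuild with another marker. Avoid sorbitol synchronisation meanwhile, because it can favour poorly permeable cells, and use Percoll or magnets.

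The same qPCR will reveal whether much of the population expresses the untagged clag3 paralogue, which escapes knockdown. If so, pick clones expressing the tagged copy.

Check timing too. CLAG3 is made in schizonts and used in the next cycle, so wash out in rings and assay the following generation's trophozoites.

To settle CLAG3's contribution, compare a knockout with the parent. Expect a large but incomplete loss, so your line may already be near that floor. For another way to reduce permeability strongly, knock down RhopH2 or RhopH3.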